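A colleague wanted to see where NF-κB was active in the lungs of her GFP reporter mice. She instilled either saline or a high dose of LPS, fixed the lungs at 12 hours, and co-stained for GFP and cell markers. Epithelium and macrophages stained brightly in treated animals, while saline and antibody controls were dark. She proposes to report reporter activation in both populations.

Her reading is sound. Reporter staining becomes unreliable with mild sterile stimuli, such as clean carbon particles, when an inflamed lung can appear blank and qPCR of purified cells has to settle the question. Here the treatment of interest is high-dose LPS, which activates the reporter strongly, and her conclusion rests on clear positive signal with clean controls. She has no need to isolate cells for this claim. She should score the marker-positive cells blind, use identical imaging settings, treat each mouse as one replicate, and report the finding as planned.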